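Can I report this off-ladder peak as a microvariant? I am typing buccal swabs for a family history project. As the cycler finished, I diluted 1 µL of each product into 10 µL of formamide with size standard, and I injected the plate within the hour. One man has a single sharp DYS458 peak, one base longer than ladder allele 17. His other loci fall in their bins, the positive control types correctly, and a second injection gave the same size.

The usual approach is to call the allele from its size against the ladder, which can mislead when PCR product has been stored with active Taq. Over days in a refrigerator, or a day on the bench, the enzyme can add a second untemplated base, and that longer product can eventually replace the true peak.

Your product, however, went straight into ample formamide, which stops the addition, and was run at once. The ordinary reading therefore applies. Call it 17.1, and confirm it by reamplification as you would any new microvariant.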